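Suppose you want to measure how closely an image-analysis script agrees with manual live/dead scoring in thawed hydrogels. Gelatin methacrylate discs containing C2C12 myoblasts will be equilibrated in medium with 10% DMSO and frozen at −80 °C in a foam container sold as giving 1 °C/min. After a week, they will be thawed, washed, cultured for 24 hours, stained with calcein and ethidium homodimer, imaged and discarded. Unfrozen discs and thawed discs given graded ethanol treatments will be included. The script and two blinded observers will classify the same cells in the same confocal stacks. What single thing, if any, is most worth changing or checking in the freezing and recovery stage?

We are measuring agreement between a script and two observers on the same cells, so the freezing stage matters only if it leaves us with unscorable images or too few cells in one class.

Let's start with the foam container. The discs may not cool at exactly 1 °C/min, and a week at −80 °C may cost some viability. DMSO adds its own toxicity and may protect the center of a disc less well than the edge. All of these change how many cells die, but script and observers still see the same casualties. Even if survival is poor, we have live cells in the unfrozen discs, and if it is excellent, the ethanol series supplies dead ones.

Could the treatments distort the staining? DMSO permeabilizes membranes, and freshly thawed cells can admit ethidium while retaining calcein. But we wash and then culture for 24 hours, and a small molecule diffuses out of a millimeter or so of gel within tens of minutes to a few hours. Transient leaks should have resolved by then. Some dying cells will still stain ambiguously, and some dead ones will have disintegrated, which would matter if we were estimating true survival. Here, a vanished cell is missing for every scorer, and an ambiguous one is a fair test of the script.

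That leaves the gel itself. Ice can open pores and cracks, and ethanol can shrink or cloud the matrix, adding scatter and background. A script might handle that worse than a person does. However, ice damage belongs to the very samples we want to evaluate, and with unfrozen, thawed and ethanol-treated discs in the set, we can already see whether disagreement follows treatment.

None of these effects poses a material risk to the agreement measurement, so we can run the freezing and recovery as planned.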